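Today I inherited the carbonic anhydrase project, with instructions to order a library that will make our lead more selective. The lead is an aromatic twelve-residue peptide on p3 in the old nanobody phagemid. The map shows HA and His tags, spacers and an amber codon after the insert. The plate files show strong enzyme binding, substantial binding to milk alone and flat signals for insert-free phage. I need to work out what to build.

I should put the unchanged lead on a three-alanine spacer and retest it before ordering anything. Its background could come from the peptide and the long linker together. The insert-free control only clears the vector by itself, so I could waste a library fixing a peptide that is already selective.

Inverse PCR will remove the tags and amber codon to give signal peptide, lead, three alanines and p3. I detect the phage coat, so I won't miss the tags. I'll resist slipping in a flexible linker.

The plate needs four preparations, namely each vector with and without the lead. I'll normalize them by virion concentration and titrate them on enzyme and on milk alone. Lower background with retained enzyme binding means any library goes into the short vector. Unchanged background sends me looking at plastic and milk components. Lost enzyme binding would be my only reason to extend the spacer, and a recessed site makes that possible. This design rests on sparse evidence and isn't a proven optimum, so I need that plate first.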